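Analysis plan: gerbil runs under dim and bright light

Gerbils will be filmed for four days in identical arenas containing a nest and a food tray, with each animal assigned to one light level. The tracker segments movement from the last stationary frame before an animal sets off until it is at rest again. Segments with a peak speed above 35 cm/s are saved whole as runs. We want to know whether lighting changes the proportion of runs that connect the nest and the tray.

Label each run directly by the zones visited between its first and last frames: nest, tray, both or neither. Such labels undercount trips when a bout contains only the frames above a speed threshold, because the slow departure and arrival are lost. Here, each run stretches from rest to rest and already includes its origin and destination, so no extra track is needed.

Fit a multilevel multinomial model with lighting × day and an intercept and day slope per gerbil. Compare the predicted probability of "both" between light levels.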